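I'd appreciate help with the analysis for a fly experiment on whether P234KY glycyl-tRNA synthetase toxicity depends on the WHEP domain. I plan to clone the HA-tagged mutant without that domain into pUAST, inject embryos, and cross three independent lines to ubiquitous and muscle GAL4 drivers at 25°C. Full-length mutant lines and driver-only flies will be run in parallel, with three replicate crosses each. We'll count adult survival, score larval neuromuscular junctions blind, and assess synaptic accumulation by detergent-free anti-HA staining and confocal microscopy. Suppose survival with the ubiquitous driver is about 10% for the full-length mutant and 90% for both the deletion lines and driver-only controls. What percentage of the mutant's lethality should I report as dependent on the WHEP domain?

Driver-only survival of 90% sets the background. The full-length mutant lowers survival to 10%, an excess lethality of 80 percentage points, and deleting the WHEP domain restores all 80. The rescued fraction is therefore (90 − 10)/(90 − 10).

The main alternative is that the deletion lines make too little protein to be toxic. Because pUAST inserts at random, one line could be poorly expressed, but three independent insertions all being too weak is unlikely when the same vector and driver make the full-length protein lethal. Their agreement at control survival argues against a position effect.

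Instability caused by the deletion would be shared by all three lines, so it needs separate consideration. It would have to reduce the protein enough to turn severe lethality into no detectable harm. The WHEP domain is a small, separately folding appendage at the amino terminus, outside the catalytic and anticodon-binding domains, and GlyRS can fold and charge tRNA without it. A clean, in-frame deletion is therefore unlikely to eliminate the protein, although the P234KY background leaves some uncertainty. Detergent-free staining cannot settle this, since it detects only extracellular HA, and a missing synaptic signal could mean either failed accumulation or low expression. An anti-HA blot of larval lysates from the same crosses is the appropriate supporting evidence, and it would alter the interpretation only if the deletion protein proved markedly scarcer.

The figure to report is about 100% of the mutant's excess lethality, with the 10%, 90% and 90% survival values and protein levels shown alongside. This means that the WHEP domain is required for the detectable lethality under this driver at 25°C, without implying that the domain is toxic by itself.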